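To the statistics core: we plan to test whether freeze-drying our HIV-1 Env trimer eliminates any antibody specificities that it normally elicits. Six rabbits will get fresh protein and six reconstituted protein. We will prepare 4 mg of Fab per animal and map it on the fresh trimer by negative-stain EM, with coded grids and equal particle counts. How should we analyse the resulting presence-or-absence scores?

Uneven imaging depth would be most reviewers' worry, but your equal particle counts deal with that. I am more concerned that each zero comes from only one way of looking. Whether a component of a mixture registers can depend on its companions, with weak responses probably disappearing behind strong ones.

If freeze-drying merely shifts the balance among antibodies, a gp41 response could drop out of that group's maps while persisting in the serum. Any test I ran would inherit the error, and you might reject a usable formulation. On limited evidence, group differences seen on an immunogen-matched trimer can fade when the same Fabs are mapped on a related one.

Please therefore plan for twenty-four maps. Complex each rabbit's Fabs separately with your trimer and with a stable, native-like relative that binds the sera but was never injected, holding conditions and particle counts constant. Send me scores by animal, epitope and probe, with any trimer disassembly noted. We will compare the groups on each probe, then on whether either detected the epitope, always with six animals per group. A difference that vanishes with the second probe should not be reported as a specificity lost through freeze-drying.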